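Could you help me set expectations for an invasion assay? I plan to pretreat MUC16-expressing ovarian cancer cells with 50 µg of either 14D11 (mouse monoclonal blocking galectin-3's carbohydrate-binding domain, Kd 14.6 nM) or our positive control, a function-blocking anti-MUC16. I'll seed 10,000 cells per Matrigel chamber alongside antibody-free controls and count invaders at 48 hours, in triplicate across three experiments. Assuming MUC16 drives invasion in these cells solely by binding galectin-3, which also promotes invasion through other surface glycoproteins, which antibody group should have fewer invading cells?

The straightforward expectation is that the 14D11 group will have fewer invading cells. Under your assumption, anti-MUC16 removes only the invasion that galectin-3 drives through MUC16, leaving it free to act through other glycoproteins. Blocking the carbohydrate-binding domain of galectin-3 interrupts both the MUC16 route and those additional routes.

That ranking assumes that each antibody blocks its target effectively. For 14D11, 50 µg of IgG is about 0.33 nmol, which gives roughly 300 to 700 nM if your volume is 0.5 to 1 mL. That is around 20 to 45 times its Kd, so substantial blockade is reasonable with the antibody kept in the medium during the assay.

You might wonder whether 14D11 could also lower invasion by binding other galectins or by affecting the cells nonspecifically, since an antibody-free control wouldn't reveal either. To reverse the ranking, however, an off-target effect would have to promote invasion in the 14D11 group, or selectively suppress it in the anti-MUC16 group, by enough to outweigh the extra routes being blocked. Both groups receive the same mass of antibody, so general effects of adding immunoglobulin should be largely shared. Any additional inhibition through another galectin would widen the expected gap. Nothing you describe points to such cross-reactivity, and the predicted difference doesn't require it.

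The size of the gap will depend on how much invasion runs through the other glycoproteins. If MUC16 carries most of the effect, the two antibody groups could be close, so normalise each experiment to its own control and treat the three experiments as your independent replicates. Neither antibody need abolish invasion, because some may be independent of galectin-3.

The expected order holds, with the most invaders in the antibody-free chambers, fewer with anti-MUC16, and the fewest with 14D11.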